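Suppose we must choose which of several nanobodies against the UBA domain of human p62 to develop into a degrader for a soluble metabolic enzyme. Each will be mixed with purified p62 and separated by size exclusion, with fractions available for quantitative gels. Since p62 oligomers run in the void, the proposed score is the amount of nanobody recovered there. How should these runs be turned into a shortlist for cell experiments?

Begin with what sets elution. A column separates by hydrodynamic size, which broadly rises with mass. For a particle with n p62 subunits of mass P, each carrying an average of s nanobodies of mass B,

M = n(P + sB).

If n stays constant, binding only increases M, and oligomers already in the void remain there. The proposed score silently assumes this.

However, n can fall. One ubiquitin-competitive UBA nanobody breaks up human p62 oligomers, although they assemble through the distant PB1 domain. The protein then elutes near an assembly-defective mutant. The mechanism is unknown, so epitope position cannot predict which of our candidates will do likewise.

Now let T be the total p62 recovered and f the share in the void. Then

nanobody in the void = T × f × s,

with s measured in those fractions. A low score could mean weak binding (low s), lost protein (low T) or disruption (low f). A middling score could hide a tight binder that dismantles much of the p62. We must measure the terms separately.

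1. Incubate 12.5 µM p62 with 0–8 molar equivalents of each nanobody for 2 h at 4 °C.
2. Run 10 µL on a Superdex 200 5/150 at 0.3 mL/min, alongside nanobody alone and 50 µM assembly-defective K7A/D69A p62.
3. Quantify every fraction on gels. Compare T with the nanobody-free run, and exclude precipitation and proteolysis.
4. Calculate f as intact void p62 divided by intact p62 in all fractions. If f falls as intact protein appears later, the binder disrupts assembly. If f holds and nanobody co-elutes, large assemblies survive.

Recruited p62 must oligomerize to clear soluble cargo. A disruptive degrader can clear mitochondria yet fail on soluble targets, probably through lost assembly, although blocked ubiquitin binding could also explain it. Shortlist binders that keep f high, test them separately for ubiquitin competition, and try those preserving both functions on the enzyme first.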